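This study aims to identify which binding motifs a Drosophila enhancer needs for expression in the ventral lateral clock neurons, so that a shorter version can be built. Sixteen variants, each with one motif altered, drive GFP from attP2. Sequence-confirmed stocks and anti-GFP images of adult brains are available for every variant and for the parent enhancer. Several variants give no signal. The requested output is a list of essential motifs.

A motif will be called essential only if GFP disappears from neurons shown to be present. A stock that has lost or altered these neurons would also be dark, despite the common insertion site, and would put an unsupported requirement into the shortened design.

Before motifs are assigned, about ten age-matched brains per dark stock will be co-stained for GFP and the neuropeptide PDF, alongside the parent line. Both ventral lateral clusters will be located anatomically and imaged through their full depth.

Variants with GFP in PDF-positive cells will be coded active. Those with normal PDF but no GFP will be coded inactive in adults, and only these will support an essential motif. Those lacking both will be coded inconclusive, and their motifs will be listed as unresolved.

Brains with no PDF signal anywhere will prompt restaining. Persistent double negatives will be examined with a second marker and an independent transformant, since missing PDF establishes neither cell death nor its cause. The report will give brain counts and all three totals out of sixteen.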